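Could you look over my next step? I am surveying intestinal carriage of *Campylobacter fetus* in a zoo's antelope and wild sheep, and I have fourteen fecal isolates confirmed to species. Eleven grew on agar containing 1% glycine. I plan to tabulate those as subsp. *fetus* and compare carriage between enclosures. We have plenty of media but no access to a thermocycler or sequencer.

Retest all fourteen before making the table. Your count may include subsp. *venerealis*, especially biovar intermedius, because its glycine tolerance can extend to 1.1%.

First, prepare plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Next, inoculate them equally with your isolates and with genetically identified *fetus*, *venerealis* and intermedius controls. Support for the cutoff is still slim, so verify that the *fetus* control alone grows past 1.1%. Finally, count an isolate as presumptive *fetus* only when it also clearly passes that level. Colonies at 1.0 or 1.1% do not qualify it.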